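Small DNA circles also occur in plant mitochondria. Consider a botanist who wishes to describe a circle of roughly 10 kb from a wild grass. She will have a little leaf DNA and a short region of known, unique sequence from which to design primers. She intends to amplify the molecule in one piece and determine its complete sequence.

The conventional outward-facing primers overwrite their sites and omit whatever separates them. Inward-facing primers spanning about 130 bp leave no gap: with PrimeSTAR GXL on 8–11 kb circles, they yield both the short amplicon and the full circle plus that overlap. Recovery of variants beneath the primers is unproven, so important calls there need independent confirmation. The botanist should compare both orientations on dilutions of her own DNA. If the inward pair produces a circle-sized band, she should purify it from a gel and sequence it.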